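When does a signal belong to the thing you want? Jumping insects have springs containing resilin, an elastic protein that fluoresces blue. The surrounding cuticle also fluoresces blue, so counting blue regions tends to overestimate resilin. Staining it gives a separate readout. One channel alone cannot distinguish two sources.

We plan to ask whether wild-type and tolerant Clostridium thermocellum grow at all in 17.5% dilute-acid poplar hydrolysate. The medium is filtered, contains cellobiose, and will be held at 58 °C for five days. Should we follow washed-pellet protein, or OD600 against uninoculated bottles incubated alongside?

Again two materials feed one measurement, so a change in either is read as a change in the target.

| Part | Insect | Culture |
|---|---|---|
| Target | Resilin | Cells |
| Other source | Cuticle | Liquor colour |
| Error | Extra glow inflates | Fading conceals |
| Separate readout | Stain | Pellet protein |

The direction differs because this organism removes colour, so a growing strain could be labelled fully inhibited.

**Choose protein.** Both wild-type and tolerant cells can lighten the hydrolysate enough to give negative OD600 against those bottles. A flat trace may be modest growth cancelled by fading. Assay washed pellets from equal volumes at inoculation and daily, include an uninoculated control, and look for a rise beyond replicate noise. If you also record OD, subtract each culture's own supernatant at every sampling.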